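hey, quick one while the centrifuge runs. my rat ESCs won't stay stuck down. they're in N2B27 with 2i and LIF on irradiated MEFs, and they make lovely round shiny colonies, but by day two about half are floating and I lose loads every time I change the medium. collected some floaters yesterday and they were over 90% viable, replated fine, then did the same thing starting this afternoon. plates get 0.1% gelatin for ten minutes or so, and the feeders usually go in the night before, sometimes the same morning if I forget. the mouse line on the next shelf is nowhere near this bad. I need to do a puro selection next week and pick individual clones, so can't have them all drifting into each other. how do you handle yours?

That's normal for rat ESCs, which attach much more loosely than mouse, and your floaters are healthy. I'd fix the feeders first and add laminin for the selection.

1. Gelatinise for at least 30 minutes at 37°C and plate MEFs a full day ahead, at around 50,000 per cm². Same-morning feeders haven't spread properly. Plate them in serum medium and rinse before adding N2B27.
2. This week, compare that with feeders on laminin (about 10 µg/ml, two hours at 37°C) or 1:100 Matrigel, and count floaters on day two.
3. Leave plates untouched for 48 hours after seeding, then do warm half changes down the wall with a pipette. Split while colonies are small, as big ones lift, and spin down floaters to return them to routine cultures.

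For selection, use puro-resistant feeders such as DR4, or the layer will die and take your colonies with it. Run a kill curve now, around 0.25 to 1 µg/ml, since rat ESCs are sensitive.

If they still drift, select in bulk, then sort or dilute single cells into 96-well feeder plates and keep wells with one colony. Floating then can't mix your clones. Splitting into separate pools straight after transfection ensures you get independent ones.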